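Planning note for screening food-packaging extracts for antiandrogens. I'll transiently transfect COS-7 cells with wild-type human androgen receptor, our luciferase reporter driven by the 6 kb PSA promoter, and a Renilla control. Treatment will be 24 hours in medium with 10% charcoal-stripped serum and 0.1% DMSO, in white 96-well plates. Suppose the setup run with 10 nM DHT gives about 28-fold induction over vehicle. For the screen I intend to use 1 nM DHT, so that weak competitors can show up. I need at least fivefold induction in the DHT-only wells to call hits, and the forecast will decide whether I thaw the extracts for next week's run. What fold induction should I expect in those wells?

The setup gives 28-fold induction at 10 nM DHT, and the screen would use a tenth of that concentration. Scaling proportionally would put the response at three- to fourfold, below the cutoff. To reach fivefold, I need to keep 4 of the 27 units above baseline, or about 15%. Does anything in the setup guarantee that? A response that simply tracked tight receptor binding would manage it easily. However, a promoter with a midpoint of 10 nM and a Hill slope of two could give the same setup result and only about 1.5-fold at 1 nM. My single measurement cannot distinguish them, and affinity does not fix a promoter's response.

Choosing between those curves rests on limited experimental evidence about the reporter and cannot be calculated from this note. The long natural PSA promoter in transfected COS-7 cells tends to show very little activity at 1 nM, even where a simple tandem-element reporter responds well. Experience across laboratories is mixed, so that may not hold for our construct and serum.

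My forecast is one- to twofold in the DHT-only wells, so I would not thaw the extracts. I would first titrate DHT in small steps from 1 to 10 nM under the exact screening conditions and pick a dose comfortably above the fivefold cutoff. I have moderate confidence in the figure and high confidence that the titration should come first.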